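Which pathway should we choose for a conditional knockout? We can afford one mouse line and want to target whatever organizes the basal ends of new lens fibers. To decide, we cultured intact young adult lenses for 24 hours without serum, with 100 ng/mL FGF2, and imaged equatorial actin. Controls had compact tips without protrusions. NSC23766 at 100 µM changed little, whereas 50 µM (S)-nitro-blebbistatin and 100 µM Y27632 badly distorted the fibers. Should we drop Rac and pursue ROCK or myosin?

Repeat the cultures before choosing. FGF suppresses Rac-dependent protrusions, so your medium may have left the Rac inhibitor nothing to remove. You used an explant differentiation dose, roughly a hundred times what intact lenses need. Even 5–25 ng/mL reduces protrusions and compacts the tips. Your other two drugs were at levels where distortion may reflect toxicity.

1. Prepare M199 with 0.1% BSA, 2 mM L-glutamine, 100 U/mL penicillin, 100 µg/mL streptomycin and 2.5 µg/mL amphotericin B.
2. **Give every group 1 ng/mL FGF2.** Per 10 mL, add 10 µL of a 1 µg/mL stock in PBS with 0.1% BSA.
3. Establish where each drug becomes toxic in this medium and stay below that. Begin with 40 µM (S)-nitro-blebbistatin, 50 µM Y27632 and 100 µM NSC23766, since fibers look abnormal at 50, 100 and 200 µM, respectively. Match the solvent in controls. DMSO at 0.2% is tolerated.
4. Incubate for 24 hours at 37°C in 5% CO₂.
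5. Fix these lenses, plus freshly dissected ones, in 10% neutral buffered formalin for three hours to overnight.
6. Stain overnight at room temperature with phalloidin and Hoechst in PBS containing 1% Triton X-100.
7. Align vehicle and fresh images at the fulcrum, where the youngest fibers anchor apically. Expect smooth hexagonal bases, followed by lamellipodia more posteriorly. Spikes and stress fibers among the hexagons suggest too little active FGF2. Compressed tips and absent lamellipodia suggest too much.
8. If the controls differ from fresh tissue, test 0, 0.5, 1 and 5 ng/mL and keep the closest match.
9. Confirm actomyosin inhibition by looking for shorter fibers and apically displaced nuclei in optical sections.

Support for these doses is thin and largely qualitative, and effects above 25 ng/mL are extrapolated. Even 1 ng/mL may reduce normal lamellipodia, so do step 7 with your own batch. Once the controls show both zones, you can judge Rac fairly and pick your line.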